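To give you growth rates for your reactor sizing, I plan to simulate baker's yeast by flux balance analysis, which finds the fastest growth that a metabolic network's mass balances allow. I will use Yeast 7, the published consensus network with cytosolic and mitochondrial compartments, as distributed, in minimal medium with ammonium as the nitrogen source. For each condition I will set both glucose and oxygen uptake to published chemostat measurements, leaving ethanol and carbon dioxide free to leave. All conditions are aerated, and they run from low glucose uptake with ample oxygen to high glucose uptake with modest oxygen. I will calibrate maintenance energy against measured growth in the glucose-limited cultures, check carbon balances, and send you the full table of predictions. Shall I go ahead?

Fixing both glucose and oxygen uptake deals with the usual weakness of flux balance analysis in yeast, its failure to predict aerobic fermentation. Glucose that cannot be respired should overflow into ethanol. Sterol and unsaturated fatty acid synthesis need oxygen, but very little, so aerated cultures should need no supplements. Biomass composition also shifts with growth rate, though I would expect that to cause only modest yield errors.

The overflow argument does assume that limiting oxygen limits mitochondrial ATP production. That holds only if respiration is the sole way to move protons out of the matrix. A compartmented network contains many reversible transporters, some carrying protons, and mass balance imposes no thermodynamic cost on combining them. If a metabolite can leave with a proton and return without one, the cycle becomes a free pump that drives ATP synthase. Nearly every transporter could be right and one such route would still matter, because the optimiser will push as much flux through it as benefits growth.

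Where would that show? Fermentation yields two ATP per glucose, against roughly sixteen to eighteen for respiration, so spurious ATP is most valuable at high glucose and modest oxygen. The model could then turn carbon that should become ethanol into biomass and overstate growth. Carbon would still balance perfectly. An unlimited loop would show up as a failure to fit maintenance, but one tied to metabolic flux could be absorbed into that fit and then distort the fermentative conditions.

I consider this a real risk with the unmodified network, though I am not certain it will occur. Before calibrating, I will maximise ATP hydrolysis with maintenance removed, expecting zero without nutrients and about two per glucose without oxygen, and constrain any transport cycle that exceeds this. I will then compare predicted growth and ethanol with measurements at the most fermentative condition. The table should go into your reactor sizing only after both checks pass.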